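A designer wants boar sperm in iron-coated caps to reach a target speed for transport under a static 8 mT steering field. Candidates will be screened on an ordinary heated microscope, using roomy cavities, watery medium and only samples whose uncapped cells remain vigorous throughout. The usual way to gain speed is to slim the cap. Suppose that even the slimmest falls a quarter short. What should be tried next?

Poor semen would be most people's first suspect, but the requirement for vigorous uncapped cells excludes it.

Both the slimming and the screen assume that the engine has a fixed output and that only resistance varies. Yet a biological oscillator responds to its attachments, and how it is held can count for as much as what it carries. Here the cavity supplies one restraint, which has not been varied, and the field supplies another, which the screen omits. The designer may be about to discard caps that would be fast enough in service.

Capped bull sperm swim about 1.6–1.7 times faster in a static 5–10 mT field without beating faster, probably because restrained yaw changes the waveform. A similar gain would close this gap, but for boar cells it is only a possibility.

The next step is therefore to record the existing designs at zero and 8 mT, for three seconds at about 500 frames per second. Compare frequency and distance per beat separately, and check that empty caps do not drift. If guided speed still falls short, test a flattened cavity that locks the head, which raises beat frequency by about half in bull sperm.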